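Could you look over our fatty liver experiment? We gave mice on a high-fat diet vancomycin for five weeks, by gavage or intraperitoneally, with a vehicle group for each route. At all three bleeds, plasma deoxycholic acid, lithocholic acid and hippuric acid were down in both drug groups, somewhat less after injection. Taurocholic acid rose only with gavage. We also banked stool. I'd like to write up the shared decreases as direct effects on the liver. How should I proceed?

Hold off on the liver claim, because your injected mice may have affected gut bacteria too. In rats, repeated intraperitoneal vancomycin can produce this pattern despite mainly renal clearance. Rising taurocholic acid is a more selective sign of gut exposure, but its absence excludes nothing. Hippuric acid tends to fall by either route, so check kidney injury markers before interpreting it. Mice need their own verification, so assay the stool from both routes for vancomycin and community composition. Report each arm against its vehicle, and don't subtract the injected response, which could understate the microbial contribution.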